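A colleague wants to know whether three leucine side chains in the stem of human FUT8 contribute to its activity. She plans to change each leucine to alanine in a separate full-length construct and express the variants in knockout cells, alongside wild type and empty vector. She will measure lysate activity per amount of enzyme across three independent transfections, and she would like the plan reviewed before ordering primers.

The plan is sound. Work on this stem can go wrong when the whole segment is exchanged for a flexible linker, because the length chosen then affects the answer. In overexpressed human FUT8, a glycine-serine chain with the native residue count costs roughly half the activity, although one about half as long costs none. Anyone making that exchange needs several lengths before attributing a loss to missing sequence.

Her constructs, however, each differ from wild type by one leucine-to-alanine change. The stem still has 79 residues, and no flexible repeat is introduced. There is therefore no linker whose length could distort the comparison, and adding shortened linkers would tell her nothing specific about these three leucines. Point substitutions are the right tool for a question about particular side chains.

Her controls also suit the purpose. Empty vector gives the background, wild type gives the reference, and dividing by enzyme amount keeps poor expression from being read as poor activity. She should order the primers and run the experiment as proposed.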